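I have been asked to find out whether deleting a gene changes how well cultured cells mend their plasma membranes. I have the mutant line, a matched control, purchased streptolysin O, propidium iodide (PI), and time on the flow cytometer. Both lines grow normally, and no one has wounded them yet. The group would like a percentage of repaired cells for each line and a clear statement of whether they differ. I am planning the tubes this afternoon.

My main decision is what counts as repaired. A partly resealed cell may admit only a little PI, producing a shifted dim peak or an intermediate population. Gating in the valley would count it as a success. I also need demanding conditions, because five minutes after a mild dose, slow cells may have drawn level.

1. I'll bind toxin for five minutes on ice, trying 50–300 ng/ml and adjusting for our batch. Each line also gets no-toxin and calcium-free tubes.
2. I'll transfer the cells to 37 °C with calcium for one to two minutes, then put them back on ice. A parallel five-minute set will help separate late repair from persistent failure.
3. I'll add PI afterward, for five minutes in every tube. Adding it earlier would mark cells that went on to reseal.
4. I'll inspect each line's no-toxin peak, leave out dead cells, and gate at its 99th percentile. That gate will not move with dose.
5. At each dose, I'll compute the incompletely resealed percentage as 100 × (P − P₀)/(100 − P₀). Here P is the percentage above the gate with toxin, and P₀ is the percentage without. Subtracting the answer from 100 gives the repaired percentage.
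6. I'll superimpose the histograms, record the dim peak's median, and count intermediate and bright cells separately, letting the calcium-free peak define bright.
7. I'll concentrate on doses where most control cells still recover but some are starting to fail. Both lines must be similarly permeabilized without calcium, including at a nonsaturating dose, or heavier wounding could pass for poorer repair.

The evidence for this design is narrow, and other groups' findings are mixed. Leftover pores are an inference, and the separate effects of gate, time and dose are unknown. I'll therefore compare both gates at both times, repeat the experiment, and check attached cells under the microscope. If repair proves all-or-none and the dim peaks match their baselines, a valley gate will do.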